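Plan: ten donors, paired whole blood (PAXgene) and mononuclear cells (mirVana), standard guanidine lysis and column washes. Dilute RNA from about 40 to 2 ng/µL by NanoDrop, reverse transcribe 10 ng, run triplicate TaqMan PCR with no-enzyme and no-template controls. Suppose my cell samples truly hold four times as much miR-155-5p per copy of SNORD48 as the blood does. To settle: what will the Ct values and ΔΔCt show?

Both extractions use guanidine, and carryover could inhibit the enzymes if enough reached the reactions. However, column washes typically leave only millimolar amounts, which are then diluted twentyfold, again in reverse transcription and again in PCR. That is far below the tens of millimolar roughly needed for inhibition, even if A260/230 looks poor.

With efficiencies near 100%, ΔCt (miR-155-5p minus SNORD48) will be about two cycles lower in cells than in paired blood. Mean ΔΔCt (cells minus blood) will be about −2, giving 2^−ΔΔCt ≈ 4. Raw Ct values depend on each RNA's abundance, but if SNORD48 runs equally in both, miR-155-5p will cross threshold two cycles earlier in cells. Both controls should be negative or very late.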